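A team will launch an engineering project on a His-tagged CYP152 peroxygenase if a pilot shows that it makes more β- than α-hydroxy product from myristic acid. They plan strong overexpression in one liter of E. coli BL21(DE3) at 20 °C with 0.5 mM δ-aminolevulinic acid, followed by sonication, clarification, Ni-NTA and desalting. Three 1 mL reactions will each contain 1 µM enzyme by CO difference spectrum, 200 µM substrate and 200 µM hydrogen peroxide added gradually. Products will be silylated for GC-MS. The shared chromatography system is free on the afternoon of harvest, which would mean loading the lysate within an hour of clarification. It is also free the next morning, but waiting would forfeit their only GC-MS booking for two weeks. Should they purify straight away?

The best argument for waiting would be heme loading. Strong overexpression can outrun heme synthesis even with δ-aminolevulinic acid, so some of the protein may be apoenzyme, and standing in lysate might conceivably let a little more acquire heme. But the reactions are dosed by CO difference spectrum, which counts heme-bound enzyme, and apoprotein makes neither product. Poor loading would cost yield without changing the ratio. Three 1 mL reactions at 1 µM need only 3 nmol, about 0.15 mg assuming a 50 kDa protein, so even a mediocre liter should suffice.

Could prompt loading carry over something that matters? Traces of catalase would compete for peroxide, and residual imidazole could bind the heme, but both should mainly lower conversion, and desalting removes most of the imidazole. Host fatty acids can copurify, but roughly one per enzyme is small against 200 µM myristate. None of these would be helped by a night's wait, which would also give proteases longer to act.

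Then there is the reaction itself. Peroxide can damage the enzyme or drive further oxidation of the hydroxy acids, potentially consuming one faster than the other. A single equivalent added gradually is already a sensible way to limit both, and the purification time has no bearing on it.

If an apparently clear preference for β later failed to hold, I would look at whether the peak areas had represented amounts. The silylated α- and β-hydroxy acids fragment differently, so their responses need not be equal, especially on selected ions, and all three replicates would share the error. That is a risk mainly for a close result. An equimolar mixture of the two authentic hydroxy acids, silylated and run with the same method, would settle it if the margin proves narrow.

I'm confident that waiting offers nothing this decision needs. They should purify on the afternoon of harvest and keep the GC-MS booking.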